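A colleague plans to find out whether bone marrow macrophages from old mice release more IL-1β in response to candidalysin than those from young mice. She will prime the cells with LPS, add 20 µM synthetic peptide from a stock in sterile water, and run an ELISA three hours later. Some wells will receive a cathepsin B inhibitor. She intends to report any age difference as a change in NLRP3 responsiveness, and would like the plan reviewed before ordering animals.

The stock is the part I would change. Candidalysin made up in water contains abundant particles of 2–10 µm, and insoluble material carries most of its activity. In THP-1 cells it is about a tenth as cytotoxic as peptide started in DMSO. Blocking NLRP3 in those cells lowers the IL-1β response to 10 µM from water, yet leaves the response to 1 µM from DMSO intact. Particle uptake might explain this, but so might delivery of concentrated toxin. Her cathepsin B inhibitor won't help, because it reduces both responses.

Laboratories disagree on these findings, and the pattern comes from one supplier's peptide in a human cell line. For mouse macrophages, she should use the following as a starting point and check it on spare cells.

1. Add 302 µL of neat DMSO per mg of dry peptide to make a 1 mM stock. Keep a little powder for a water stock.
2. Dilute each to 10 µM and examine it at 200× next to vehicle.
3. If particles appear, centrifuge 100 µL of that stock for five minutes at 100 × g. Assay the top 80 µL undiluted and the bottom 20 µL diluted fivefold to see whether the activity sinks.
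4. Give primed cells 0.1, 1 and 10 µM of each preparation for three hours in serum-free medium, with 1% DMSO in every well, including controls.
5. Run each dose with and without an hour's pretreatment with 2 µM MCC950. Include nigericin to show that this inhibitor is blocking NLRP3.
6. Measure both IL-1β and LDH. Expect to work near or below 1 µM, since DMSO-prepared peptide yields less IL-1β from THP-1 cells at 10 µM.

She should then compare ages using the DMSO stock, and describe a difference as NLRP3 responsiveness to dissolved candidalysin only if MCC950 lowers the particle-free response.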